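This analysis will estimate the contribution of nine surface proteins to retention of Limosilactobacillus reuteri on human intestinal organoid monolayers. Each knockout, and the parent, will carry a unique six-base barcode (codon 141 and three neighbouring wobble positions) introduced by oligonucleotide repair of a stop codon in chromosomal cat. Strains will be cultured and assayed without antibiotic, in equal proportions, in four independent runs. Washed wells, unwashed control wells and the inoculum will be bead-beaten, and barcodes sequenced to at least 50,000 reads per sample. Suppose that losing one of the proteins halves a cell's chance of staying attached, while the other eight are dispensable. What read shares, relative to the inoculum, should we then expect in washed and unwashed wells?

Let's put ten strains on the board, nine knockouts and the parent, each at 10% of the inoculum. Washing leaves nine of them with a relative weight of 1 and the affected knockout with 0.5, so we divide each weight by 9.5.

Could the barcode do something besides label the cell? Changing codon 141 might alter chloramphenicol acetyltransferase activity, but we use no antibiotic during culture or assay. The enzyme is cytoplasmic and has no expected role in adhesion. To mimic or mask our effect, a single residue or a few silent changes would have to shift retention nearly twofold, which is very unlikely. Any modest growth cost during the assay would also appear in the unwashed wells.

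Next we should ask whether bead-beating could favour some strains, since losing a surface protein might change how easily a cell breaks. Mechanical lysis is fairly insensitive to such changes, and the same treatment is applied to all three sample types, so a consistent bias divides out. That comparison works provided we harvest the whole unwashed well, including its liquid.

We should therefore expect the affected knockout to make up about 5.3% of reads in washed wells, or 0.53 times its inoculum share. The parent and the eight other knockouts should each reach about 10.5%, or 1.05 times their inoculum shares, purely because shares must sum to one. At 50,000 reads, that is roughly 2,600 against 5,300, an easily resolved difference. In unwashed wells, all ten should stay near 10%, with ratios near 1.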